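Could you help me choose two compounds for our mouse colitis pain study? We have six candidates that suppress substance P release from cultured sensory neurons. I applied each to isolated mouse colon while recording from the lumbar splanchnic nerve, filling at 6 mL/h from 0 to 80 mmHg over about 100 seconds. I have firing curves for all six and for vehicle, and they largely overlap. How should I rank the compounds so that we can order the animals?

Retest the candidates with prolonged, high-pressure distension before ranking them. Your ramp evokes firing with no detectable substance P component, probably because it ends before much peptide is released. An excellent release inhibitor could match vehicle, so your ranking might reflect only noise or unrelated effects.

1. Add atropine and nifedipine, each at 10 µM, to suppress contractions.
2. Set the pump to 1 mL/h. Time pilot fills to 120 mmHg, adjust the rate to approach 10 minutes, and then fix it.
3. In each fresh colon, confirm stable responses to two 0-40 mmHg reference ramps. Mild references should limit early peptide release.
4. Pretreat separate preparations with a candidate, vehicle or the NK1 antagonist aprepitant at 10 µM. Maintain treatment during one 0-120 mmHg ramp at the same rate.
5. At each pressure, calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp).
6. Compare curves and their areas with vehicle, and verify that compliance is unchanged.

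Expect substance P to account for roughly a third of the response, so a reduction of that size is a strong result. If aprepitant does nothing, you have not shown peptide recruitment and cannot reject any candidate.

Advance the two that most clearly reduce prolonged responses while sparing your brief ones. Inhibition of both suggests altered transduction or excitability. For further support, check that your finalists prevent a TRPA1 agonist from enhancing a brief ramp response. To separate reduced release from receptor blockade, assay bath substance P with thiorphan and captopril at 10 µM each to prevent breakdown.

Evidence for this approach is limited, release during distension is inferred from drug effects, and duration has not been separated from pressure or the other protocol changes. Because 120 mmHg exceeds physiological pressures, your animal study must still establish pain relief.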